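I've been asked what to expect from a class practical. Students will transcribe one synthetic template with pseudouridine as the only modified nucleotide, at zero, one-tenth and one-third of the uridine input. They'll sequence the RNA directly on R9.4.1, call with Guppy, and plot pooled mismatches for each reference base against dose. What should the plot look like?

These are totals from a sensor that reads several residues together, so errors might collect at the weakest call wherever the change really sits. That is probably why modified cytidine can raise mismatches mostly at U. It misleads when someone uses the steepest curve to name an unknown base.

Our base is fixed by the recipe, though, and the plot is there to show dose response, which pooled curves do well for pseudouridine on this platform.

I'll tell the students to expect substantial error even at zero dose, roughly one call in ten, and then a rise with dose that falls mostly at U. The pooled plot goes into the handout as planned.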